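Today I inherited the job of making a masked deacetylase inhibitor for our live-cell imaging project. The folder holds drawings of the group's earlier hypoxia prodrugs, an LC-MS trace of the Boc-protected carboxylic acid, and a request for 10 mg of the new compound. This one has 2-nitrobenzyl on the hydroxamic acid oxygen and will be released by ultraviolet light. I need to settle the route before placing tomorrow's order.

My first question is whether the required alkoxyamine will hold up. The 1-methyl-2-nitroimidazol-5-ylmethyl one is unstable, and for that mask I would form the protected hydroxamic acid and then alkylate it with the chloride. My target calls for a nitrobenzyl hydroxylamine, which can be isolated and coupled normally, so I have no reason to reorder anything.

I will use PyBOP and triethylamine in THF, allowing for a yield around 60–90%, then deprotect and purify. I will shield everything from light and look for prematurely released inhibitor by HPLC.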